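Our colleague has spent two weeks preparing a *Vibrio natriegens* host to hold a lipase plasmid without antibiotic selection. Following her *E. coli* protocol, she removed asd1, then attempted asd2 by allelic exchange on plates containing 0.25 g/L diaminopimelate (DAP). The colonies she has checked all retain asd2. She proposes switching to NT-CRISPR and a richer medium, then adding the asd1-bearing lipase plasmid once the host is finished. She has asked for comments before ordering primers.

Introduce the lipase plasmid first, with asd1 expressed constitutively, and only then delete asd2. Supplied DAP seems unable to replace synthesis in this organism, possibly owing to weak import, so neither proposed change is likely to help.

The plasmid must be compatible with the editing vector and lack its targeting sequences. Confirm mutants by PCR outside the homology arms and sequencing, as they will grow without DAP. Since the explanation is unproven, edit an empty-vector strain on DAP alongside. Success only with complementation would point to failed rescue.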